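When are two touching shells one particle? Plant geminiviruses normally consist of two fused shells, but mutants unable to make the join still produce pairs, probably tethered by DNA. Counting every pair in a micrograph makes these mutants look competent, until the junctions are inspected. Scoring by outline admits anything with the right profile.

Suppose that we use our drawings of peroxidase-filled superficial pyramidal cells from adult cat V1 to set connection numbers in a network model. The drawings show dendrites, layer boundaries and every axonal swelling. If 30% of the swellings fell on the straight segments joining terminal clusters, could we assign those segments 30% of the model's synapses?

A drawn swelling, like a pair of shells, is a profile whose junction nobody has seen, so the model could acquire connections that don't exist. Here they would accumulate between clusters. Almost all cluster boutons are synaptic, but nearly half of linking swellings house mitochondria without vesicles and make no synapse. The supported share is about 19%. Closer inspection of a drawing cannot reveal which are which, so correct the totals:

1. Tally cluster swellings (C) and linking swellings (L) separately.
2. Convert them to synapses as 1 × C and 0.55 × L.
3. Give the linking segments a share of 0.55L/(C + 0.55L).
4. Rerun the model with linking factors of 0.4 and 0.7, which here give shares of 15% and 23%.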